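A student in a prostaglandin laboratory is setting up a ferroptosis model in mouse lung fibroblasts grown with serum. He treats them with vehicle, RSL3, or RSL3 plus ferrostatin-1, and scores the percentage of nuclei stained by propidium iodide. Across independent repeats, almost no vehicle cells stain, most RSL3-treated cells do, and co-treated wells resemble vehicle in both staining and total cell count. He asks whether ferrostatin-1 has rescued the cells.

Question 1. When can a return to the vehicle level exaggerate a ferrostatin-1 rescue?

Answer. It can do so when healthy cells generate the signal and the inhibitor suppresses that basal output, as can happen with prostaglandin release. A lower baseline then masks continued induction, so co-treatment must be compared with inhibitor alone. Oxylipin measurements also need cell-free medium, because dying cells stop consuming the lipids it contains.

Question 2. Does that concern apply to these data?

Answer. It does not, because he is counting cells with broken membranes. Vehicle cultures have almost no staining to suppress, and the co-treated cells are still present and intact. Neither basal prostaglandin synthesis nor consumption of serum lipids enters that count.

Question 3. How should he analyze and report the experiment?

Answer. He should compare the dead fraction under RSL3 with that under co-treatment, using independent repeats as the units, and give the difference with its confidence interval. With vehicle shown for reference, he can report that ferrostatin-1 prevented the death, as expected for ferroptosis.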